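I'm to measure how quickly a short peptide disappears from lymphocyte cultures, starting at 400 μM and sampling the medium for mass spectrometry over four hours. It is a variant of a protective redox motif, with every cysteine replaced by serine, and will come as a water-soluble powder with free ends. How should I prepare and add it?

Solvent toxicity is the usual concern at this concentration, but a water-soluble powder needs no DMSO. What gives me pause is the unmodified termini, since peptides with identical residues can act differently according to how their ends are finished. Cysteine-ended motifs that protect when capped can injure lymphocytes when uncapped, and leaking cells could release peptidases and distort my time course.

However, that injury depends on the cysteines. Mine has none, and the uncapped serine version doesn't share the toxicity, so I have no reason to reorder it. I'll make a fresh aqueous stock at neutral pH, filter it, dilute it to 400 μM in the cultures and take the first sample immediately.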